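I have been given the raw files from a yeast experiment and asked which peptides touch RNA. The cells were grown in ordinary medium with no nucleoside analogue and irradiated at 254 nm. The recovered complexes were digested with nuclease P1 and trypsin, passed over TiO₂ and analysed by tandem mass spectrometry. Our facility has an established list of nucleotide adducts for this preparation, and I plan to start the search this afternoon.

Does the list need changing? P1 and TiO₂ remind me that, with 4-thiouridine and UVA, the leading adduct can be a single nucleotide that has lost H₂S and carries two phosphates (+385.9916 Da). Allowing only one phosphate per nucleotide would miss it. But these cells received no analogue and were irradiated at 254 nm. Their crosslinks come from natural bases, so there is no 4-thiouridine chemistry to account for. The established list for unlabelled RNA is the right one, and I will run it as usual at 1% false discovery rate.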